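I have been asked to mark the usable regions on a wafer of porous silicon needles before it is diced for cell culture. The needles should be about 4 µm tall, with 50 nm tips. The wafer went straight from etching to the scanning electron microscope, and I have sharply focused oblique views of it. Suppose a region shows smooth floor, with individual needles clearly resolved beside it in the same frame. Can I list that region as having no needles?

Electron microscopy shows these needles even when they are bare and upright. The case in which I would distrust an empty area is vertical hopping-mode scanning ion conductance microscopy, where they disappear at 200 nm per pixel and I would tilt the pipette to about 33° above the substrate to find them. My images come from an electron beam, though, and no pipette has been near this wafer. Resolved needles in the same frame also confirm adequate focus and magnification. I will list smooth regions as needle-free and exclude them from dicing.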